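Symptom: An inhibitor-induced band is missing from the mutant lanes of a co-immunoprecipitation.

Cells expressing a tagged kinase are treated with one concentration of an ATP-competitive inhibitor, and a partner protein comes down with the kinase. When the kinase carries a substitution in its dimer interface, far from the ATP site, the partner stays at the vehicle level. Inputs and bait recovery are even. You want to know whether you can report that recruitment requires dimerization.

Measure the inhibitor's affinity for the mutant before interpreting the empty lane. Interface substitutions can alter a distant pocket, leaving less kinase occupied at your dose. Run tracer displacement on both purified proteins, determine the tracer Kd for each, and use Ki = IC50 / (1 + [tracer]/Kd). Lower the protein concentration if the IC50 approaches it. A higher mutant Ki makes the missing band ambiguous, so repeat the pull-down across correspondingly higher doses. Claim dependence only if binding is intact and drug-induced dimers are absent in cells. Recheck for every new inhibitor.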